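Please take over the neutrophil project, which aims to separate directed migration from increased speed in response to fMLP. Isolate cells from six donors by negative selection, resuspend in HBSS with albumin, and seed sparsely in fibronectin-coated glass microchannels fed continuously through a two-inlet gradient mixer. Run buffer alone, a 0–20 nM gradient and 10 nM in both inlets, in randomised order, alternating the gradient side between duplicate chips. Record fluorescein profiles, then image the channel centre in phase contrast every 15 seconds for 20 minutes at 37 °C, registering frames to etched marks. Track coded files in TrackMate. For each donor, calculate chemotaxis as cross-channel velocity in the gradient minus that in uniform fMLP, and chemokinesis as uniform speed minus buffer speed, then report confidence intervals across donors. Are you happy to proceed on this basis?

Separating steering from speed requires a comparison in which cells receive similar stimulation with and without directional information. The centre of a 0–20 nM gradient should sit near 10 nM, matching the uniform condition, and this is a reasonable range for neutrophil responses to fMLP. Cells moving up the gradient will encounter somewhat higher concentrations, but central imaging and a short recording limit that mismatch.

Continuous flow could push cells downstream or bias their polarity. However, that force acts along the channel, whereas chemotaxis is measured across it, and the controls are also perfused. Alternating the gradient side guards against a consistent sideways bias, with velocity understood as positive towards the fMLP side and the same axis applied to its control. Registration to etched marks deals with stage drift, which could otherwise resemble collective migration.

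The gradient itself might be distorted by unequal inflows or by the cells. Fluorescein profiles would reveal poor mixing, and the dye is close enough to fMLP in size to be a useful proxy. Sparse seeding and constant replenishment limit peptide depletion and wash away secondary attractants such as leukotriene B4. Albumin reduces adsorption losses, while negative selection and randomised order address activation during isolation and ageing between runs.

Tracking also looks adequate. At a rough speed of 10 to 20 µm per minute, cells move about 2.5 to 5 µm between frames, less than their diameter, so mistaken links should be uncommon. Positional noise can inflate the speed of nearly stationary cells, but should be small beside a substantial fMLP response. Faster random movement alone produces no average cross-channel velocity. Speed does scale the velocity of cells already steering, so that measure properly describes net directed migration.

None of these risks appears likely to undermine the two comparisons, and calculating them within donors uses the right experimental unit. With fairly high confidence that the design separates directed migration from increased speed, the work should proceed as planned.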